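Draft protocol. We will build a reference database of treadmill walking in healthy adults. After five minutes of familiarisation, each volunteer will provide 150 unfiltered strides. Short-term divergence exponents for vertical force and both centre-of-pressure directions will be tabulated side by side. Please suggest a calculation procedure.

Comments. The table invites comparison of dissimilar signals, and a uniform rule can favour whichever it suits. Recorded and simulated navigation neurons, for example, swap ranks for pattern clarity depending on which moments are sampled. Here, a common one-stride window would depress the vertical entry and truncate the other rises.

Log divergence bends at roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure and later for anteroposterior. Period does not predict this.

1. Plot every curve until it levels.
2. Fit between 10% and 90% of its height above the starting value, unless slow growth dominates.
3. Inspect the fits and vary the thresholds, since superior reliability is unproven.
4. List conventional step or stride fits too, for comparison with published values.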